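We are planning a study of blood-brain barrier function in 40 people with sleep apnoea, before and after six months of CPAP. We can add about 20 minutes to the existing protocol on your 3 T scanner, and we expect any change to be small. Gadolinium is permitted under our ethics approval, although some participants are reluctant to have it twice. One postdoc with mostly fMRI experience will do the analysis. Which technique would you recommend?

I'd use diffusion-prepared pseudo-continuous arterial spin labelling (pCASL), which estimates the rate of water exchange across the barrier, kw. It needs no gadolinium, may respond to subtle changes, and uses motion correction and registration skills your postdoc already has. It is a research sequence, so confirm availability first, as an agreement can take months.

I'd divide the time like this:

- Spend about 10 minutes on the kw scan, typically with a post-labelling delay of 1800 ms and b-values of 0 and 50 s/mm², plus its transit time measurement.
- Use 5 minutes for multi-delay perfusion ASL, because CPAP may change blood flow and arrival time, which can affect kw estimates.
- Keep the remainder for calibration, T1 mapping or repeats.

Before starting, scan eight to ten volunteers twice, a week or two apart. Forty complete pairs give 80% power for a change of about 0.45 standard deviations of the paired differences, so this pilot shows roughly what you can detect. Choose one primary outcome, such as whole grey matter kw, and use the developers' processing software.

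Scan at the same time of day, standardise caffeine, and record haematocrit, blood pressure and CPAP hours. Above all, keep participants awake, since apnoeas in the scanner alter carbon dioxide and perfusion. An untreated comparison group would help attribute any change to CPAP.

Multi-echo ASL is a good alternative if it is easier to obtain, although its values aren't interchangeable with these. Choose dynamic contrast-enhanced MRI if your hypothesis specifically concerns solute leakage, since water exchange also reflects transport through channels such as aquaporin-4. That means T1 mapping, 0.1 mmol/kg of a macrocyclic agent, at least 15 minutes of imaging and Patlak analysis. It would fill your slot, and scanner drift could rival the effect, so I'd reserve it for an extra session in willing participants.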